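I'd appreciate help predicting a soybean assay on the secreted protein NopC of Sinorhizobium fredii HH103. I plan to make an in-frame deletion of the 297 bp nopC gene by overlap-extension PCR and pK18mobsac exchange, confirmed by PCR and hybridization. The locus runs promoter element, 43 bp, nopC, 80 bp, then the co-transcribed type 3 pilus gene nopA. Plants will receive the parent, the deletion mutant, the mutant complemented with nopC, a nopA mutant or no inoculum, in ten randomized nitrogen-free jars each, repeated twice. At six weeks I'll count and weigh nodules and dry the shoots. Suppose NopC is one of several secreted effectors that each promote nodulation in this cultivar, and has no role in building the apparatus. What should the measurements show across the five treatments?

For nodule number and mass, expect the parent and complemented mutant to be highest and similar, the nopC deletion intermediate, and the nopA mutant lowest among inoculated plants. Uninoculated plants should have no nodules and small, yellow shoots. Shoot dry weight should broadly follow the same order, although those differences may be smaller or statistically unresolved, because plants can partly compensate for fewer nodules with larger ones.

Deleting nopC removes one beneficial effector while the others are still delivered. Although nopA lies just downstream in the same transcript, an unmarked in-frame deletion preserves the promoter and the 80 bp spacer containing its ribosome-binding site, so the pilus should be made normally. Supplying nopC should therefore restore parental performance.

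Losing NopA disables the pilus and prevents delivery of all the effectors, so the defect should be greater. That mutant should still form nitrogen-fixing nodules, since it retains Nod factor production and nitrogenase, and its plants should clearly outgrow the uninoculated controls. The size of each gap depends on how much NopC contributes relative to the other effectors.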